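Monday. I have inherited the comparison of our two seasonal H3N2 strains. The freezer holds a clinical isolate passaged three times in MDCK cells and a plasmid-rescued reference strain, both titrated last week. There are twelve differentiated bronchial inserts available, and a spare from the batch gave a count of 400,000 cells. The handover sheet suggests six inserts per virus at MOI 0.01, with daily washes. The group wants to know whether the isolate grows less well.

If the isolate lost under that design, I couldn't say why. Three passages may have left it with defective interfering particles, which the titer wouldn't reveal. They compete with intact virus and can trigger interferon.

With r such particles per infectious unit, the share of initially infected cells that also receive one is about 1 − exp(−r × MOI). Supposing r were 20, I'd get 18% at 0.01 but only 2% at 0.001. So I can't assume 0.01 is low enough.

I'd like all three of 0.001, 0.01 and 0.1, but twelve inserts cover only the two ends in triplicate. That means 400 or 40,000 infectious units each. I'm naming 0.001 as primary now. If any insert fails to become infected, I'll repeat at 0.003 for both viruses.

I'll test log titers for a strain-by-dose interaction, allowing for repeated washes. If the isolate trails at both doses before the plateau, that supports a strain difference. If it trails only at 0.1, I'll suspect the stock and repeat both doses with an independent preparation. Evidence for any particular cutoff is thin, so that check matters.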